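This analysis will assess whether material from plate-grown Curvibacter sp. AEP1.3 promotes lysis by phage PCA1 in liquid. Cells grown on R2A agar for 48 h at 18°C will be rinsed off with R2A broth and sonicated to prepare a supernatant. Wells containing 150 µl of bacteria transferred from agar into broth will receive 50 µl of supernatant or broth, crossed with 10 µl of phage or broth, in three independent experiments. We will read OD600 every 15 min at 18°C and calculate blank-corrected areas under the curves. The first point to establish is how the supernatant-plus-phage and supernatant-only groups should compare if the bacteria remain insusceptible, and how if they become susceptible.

Let's draw the four groups: broth alone, broth plus phage, supernatant alone and supernatant plus phage. Each well holds 210 µl, and the two supernatant groups receive the same dose of extract, so the phage addition is all that separates them.

We might worry that sonicated material harms the bacteria and lowers OD600 in a way that resembles lysis. But that would happen in both supernatant groups, and we would see it by comparing supernatant alone with broth alone. To spoil the phage comparison, it would have to suppress growth almost completely, which is unlikely for a diluted extract of the same strain. Any extra nutrients are likewise shared.

We should also ask whether cells fresh from agar retain some susceptibility. They might, but broth plus phage measures exactly that, so we would not wrongly credit it to the supernatant.

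If the bacteria remain insusceptible, we expect the supernatant-plus-phage and supernatant-only curves to overlap, with an area difference near zero, even if both differ from the broth curves. If they become susceptible, the curves should start together and then separate as the phage-treated culture slows, plateaus or falls, giving supernatant plus phage the smaller area. Late regrowth would narrow that gap without necessarily erasing it. We can say that the supernatant promotes lysis if the phage-dependent loss of area is larger with supernatant than with broth.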